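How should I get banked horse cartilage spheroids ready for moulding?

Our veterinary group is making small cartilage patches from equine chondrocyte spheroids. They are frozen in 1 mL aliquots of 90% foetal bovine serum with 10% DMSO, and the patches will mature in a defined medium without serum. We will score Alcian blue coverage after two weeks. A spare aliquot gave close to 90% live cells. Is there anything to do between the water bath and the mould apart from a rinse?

Remove the DMSO in high serum, then reduce the serum in stages. After thawing at 37 °C, wash each aliquot in 10 mL of warm, DMSO-free 90% serum medium. Follow with five minutes each in warm 50% and 10% serum, then wash into defined medium.

A direct serum-free rinse can kill the outermost cells, presumably through oncotic shock as protein vanishes. They barely dent overall viability, yet leave lasting glycosaminoglycan-poor seams wherever spheroids meet. The evidence is thin, so compare both rinses on your horse material, checking surface death and stained joints.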